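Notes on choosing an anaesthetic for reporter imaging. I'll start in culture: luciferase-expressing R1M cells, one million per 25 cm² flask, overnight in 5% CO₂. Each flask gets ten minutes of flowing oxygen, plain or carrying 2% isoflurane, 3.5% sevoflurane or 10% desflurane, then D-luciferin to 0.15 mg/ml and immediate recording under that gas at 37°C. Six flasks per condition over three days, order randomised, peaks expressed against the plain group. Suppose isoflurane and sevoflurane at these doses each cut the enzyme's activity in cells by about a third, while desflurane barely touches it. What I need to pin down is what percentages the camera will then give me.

With plain oxygen set to 100%, the camera should give peaks of roughly 67% for isoflurane, 67% for sevoflurane and close to 100% for desflurane. Photon output is proportional to the rate of the luciferase reaction, and cell number, luciferin, temperature and imaging geometry are matched. Within the camera's linear range, a third less activity in the cells means a third less light.

Luciferase also consumes oxygen, and the vapours displace different amounts of it, leaving 98% with isoflurane, 96.5% with sevoflurane and 90% with desflurane. For that to affect the comparison, oxygen would have to be limiting across this range. Even the desflurane mixture contains over four times as much as air, which is already enough to support the reaction well in a monolayer. All four groups should be near saturation for oxygen, so displacement will have a negligible effect and needs no correction.

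Flushing with CO₂-free gas will let the medium drift alkaline, but every flask gets the same ten minutes, including the reference group. Randomising the order keeps timing effects from favouring any agent, and expressing each peak against that day's plain-oxygen mean will remove most day-to-day variation in brightness.

Individual flasks will scatter around these values, but the means should show isoflurane and sevoflurane together at about two-thirds of control. Desflurane should be hard to distinguish from oxygen alone, making it the best of the three for preserving signal in this assay.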